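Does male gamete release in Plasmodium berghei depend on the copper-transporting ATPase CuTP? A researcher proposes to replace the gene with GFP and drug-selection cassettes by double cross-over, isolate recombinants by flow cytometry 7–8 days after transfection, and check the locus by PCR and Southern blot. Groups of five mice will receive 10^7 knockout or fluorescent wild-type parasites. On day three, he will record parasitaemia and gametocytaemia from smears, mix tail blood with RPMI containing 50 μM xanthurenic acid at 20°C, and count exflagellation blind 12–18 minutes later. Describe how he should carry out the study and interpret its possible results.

Let's start with what we're counting. An exflagellation centre requires a male gametocyte to form, mature, activate and push out motile gametes, so a low count could reflect failure at any of those steps.

Could we be looking at an unrelated defect picked up during transfection? P. berghei can lose sexual competence during blood passage, but our selection is short, and sorting usually recovers descendants of several integration events. To mislead us, a chance defect would have to dominate that population, and the familiar kind, loss of gametocyte production, would show on our smears. That makes it an unlikely explanation for poor exflagellation with normal gametocyte numbers. An independent transfection or complementation would strengthen the attribution, but we needn't redesign the study.

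Could we simply have fewer mature males? A severalfold drop in centres would need a comparable shortage, which we'd see by sexing gametocytes on the Giemsa smears we already have.

So we go ahead as proposed. We confirm both integration junctions and loss of the wild-type locus, infect with passage-matched lines, and keep blood dilution, temperature and timing constant. Xanthurenic acid at 20°C and the 12–18 minute window suit this parasite. For each mouse, we count centres at comparable red-cell density and relate them to mature male numbers. If males are present normally but centres are absent, CuTP is required for exflagellation under these conditions. If centres are reduced, it contributes without being essential, and a later look will distinguish delay from failure. If centres fall only in proportion to parasitaemia or male numbers, the defect lies earlier, in growth or sexual development. If counts match wild type, CuTP is dispensable for release in this assay, though we haven't tested whether those gametes can fertilise.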